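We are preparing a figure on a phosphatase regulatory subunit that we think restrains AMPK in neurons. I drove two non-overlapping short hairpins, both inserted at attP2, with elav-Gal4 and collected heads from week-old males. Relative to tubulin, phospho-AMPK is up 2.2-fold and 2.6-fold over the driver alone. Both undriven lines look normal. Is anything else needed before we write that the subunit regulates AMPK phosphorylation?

Repeat the experiment with elav-Gal4 driving a hairpin that has no fly target, and make that genotype your reference. Expressing a hairpin in neurons can by itself lift head phospho-AMPK about two- to threefold, so both of your values are currently inconclusive. Their agreement argues against sequence-specific off-targets, but both lines induce RNAi. The undriven flies do not, so their normal signal cannot settle the matter.

First, obtain a short hairpin against GFP or luciferase in the same vector and background, also at attP2. The empty attP2 stock will not do, since it makes no hairpin.

Second, choose two or three comparable hairpins against genes you have no reason to link to AMPK. Driven in the same way, they will show the variation among lines, though any of those genes might have a real effect of its own.

Third, set up all crosses together, including your existing controls, and collect independent pools of week-old male heads. Put every genotype on each gel, and measure total AMPK as well as phospho-AMPK and tubulin.

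Fourth, calculate two ratios from the normalized signals:

- The artifact equals non-targeting divided by driver-only.
- The subunit's effect equals knockdown divided by non-targeting.

Test the second ratio directly for each hairpin and give its confidence interval. If the artifact were 2.0-fold, for instance, your 2.6-fold rise would shrink to 1.3-fold.

Finally, judge the result against your own control hairpins. The evidence behind the two- to threefold figure is thin, and the size may differ with the driver or with normalization to total AMPK. Values inside your control range leave the subunit's role unsupported, though still possible. Values clearly above it merit confirmation with a mutant, neuronal CRISPR or an RNAi-resistant rescue. For a rescue, keep the hairpin expressed and match UAS copy number.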